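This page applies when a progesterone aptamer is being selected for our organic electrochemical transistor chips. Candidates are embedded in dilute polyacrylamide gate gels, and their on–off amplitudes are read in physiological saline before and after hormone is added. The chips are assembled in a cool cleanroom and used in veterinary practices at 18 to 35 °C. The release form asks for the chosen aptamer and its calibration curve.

1. Keep uncharged targets in consideration, because dilute gels can report them in saline, evidently through capacitance.
2. Compare every candidate against nonspecific DNA at controlled temperatures of 18, 21, 25, 30 and 35 °C. Signals can disappear or reverse despite continued binding, apparently because refolding changes.
3. Subtract each temperature's own blank amplitude and keep the sign, since polarity may differ between temperatures.
4. Choose a strong responder with one sign throughout, or thermostat away from its null. Evidence beyond cortisol is lacking, so rely on your own temperature series.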